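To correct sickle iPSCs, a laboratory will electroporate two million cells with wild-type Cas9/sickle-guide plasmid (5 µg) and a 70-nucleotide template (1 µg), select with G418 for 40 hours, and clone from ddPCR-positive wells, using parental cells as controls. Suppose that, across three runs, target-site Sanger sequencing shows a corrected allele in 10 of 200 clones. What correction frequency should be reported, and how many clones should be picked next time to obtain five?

Sanger sequencing reports the bases present in the amplified target, so the first question is whether anything besides correction could supply the normal base. Leftover template could contribute to an early ddPCR signal, but a 70-nucleotide oligonucleotide is degraded and diluted during cloning and cannot be amplified by primers outside it. The closely related HBD gene carries the normal codon, but co-amplifying it would also give that signal in the parental cells, along with other mismatches. Without correction, clones would show the sickle base or indel traces. A clear corrected allele against a sickle-only parental trace is therefore good evidence.

Cas9 could also cut elsewhere, and target-site sequencing would not see it. Such mutations could disqualify a clone from later use, but they would not create or remove the corrected HBB sequence being counted. Chosen clones need off-target checks and examination of the second allele, without any change to this tally.

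The denominator also needs describing. These clones passed G418 selection and came from ddPCR-positive wells, so their frequency does not estimate correction among all two million electroporated cells. It does apply directly to clones picked through the same workflow, which is what the next experiment requires.

The laboratory should report 5%, or 10 of 200 sequenced clones with at least one corrected allele after G418 selection and ddPCR enrichment, with a 95% interval of roughly 2.4 to 9%. Picking 100 clones by the same procedure will yield five on average, although the chance of at least five is only about 56%. If five are needed from one round, about 160 sequenced clones gives roughly a 90% chance and about 180 gives 95%, assuming that the 5% rate holds.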